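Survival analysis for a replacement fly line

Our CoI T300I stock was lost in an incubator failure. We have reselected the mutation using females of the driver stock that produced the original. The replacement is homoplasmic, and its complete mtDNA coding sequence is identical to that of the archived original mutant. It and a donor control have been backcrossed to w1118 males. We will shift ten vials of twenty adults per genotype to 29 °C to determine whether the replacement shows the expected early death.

The analysis will proceed as a standard comparison of mutant and control survival. A remade mitochondrial allele can lose its phenotype when its maternal donor differs from the original at another site. For T300I, lethality needs leucine at CoIII 109, and the proline carried by most stocks rescues it. That cause is absent here, because the replacement matches the original across the coding region, including CoIII. The w1118 males contributed no mtDNA. No further donor search or modifier mapping is needed.

We therefore expect mutant adults to die within about five days at 29 °C while controls remain alive. Flies will be matched for age and sex, and vials will be coded and placed at random in the incubator. Deaths will be scored daily for fourteen days. Escaped flies and final survivors will be censored.

We will plot Kaplan–Meier curves and report the proportion alive on day five for each genotype, with confidence intervals that account for grouping by vial. If the mutants die early as expected, the replacement will enter routine use.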